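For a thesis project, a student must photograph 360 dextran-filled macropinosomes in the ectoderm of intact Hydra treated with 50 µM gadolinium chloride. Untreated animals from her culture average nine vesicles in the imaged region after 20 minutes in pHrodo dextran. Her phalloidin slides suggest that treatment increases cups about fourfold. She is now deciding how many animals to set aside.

**Question 1. How many treated animals does she need?**

She should allow 360 / 9 = 40, using the untreated vesicle yield. This treatment raises cup numbers substantially, but no accompanying increase in filled macropinosomes is detectable after such a pulse. Setting aside ten would give her around 90 vesicles.

**Question 2. How can cups multiply while vesicle counts stay level?**

The number of visible cups reflects how often they start and how long they last. Vesicle production reflects how often they start and what fraction seal. Stalling or failed closure can separate the two. Poor acidification could also leave real vesicles too dim to count with pHrodo. Which explanation holds for gadolinium is unknown.

**Question 3. What would justify using fewer animals?**

She would need a demonstrated gain in retained dextran, which is worth checking because the existing evidence is thin. She should pulse both groups simultaneously, wash, relax them in 2% urethane, and image at once because urethane is cytotoxic. The pilot requires at least three independent preparations of about ten animals per condition, analyzed with animals nested within preparations.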